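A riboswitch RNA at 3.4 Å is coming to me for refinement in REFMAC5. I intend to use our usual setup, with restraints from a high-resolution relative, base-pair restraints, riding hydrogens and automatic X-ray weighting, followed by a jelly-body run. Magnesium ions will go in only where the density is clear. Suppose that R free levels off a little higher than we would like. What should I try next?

Before adding anything, I should look at what is already included on the assumption that it is free. A component with no refinable parameters tends to escape troubleshooting, yet it contributes to the calculation and can make the outcome worse.

In this setup, that describes the hydrogens. For proteins refined in REFMAC5 at worse than 3 Å, they usually lift R free by roughly half a point. I share the program and the resolution range, but the cause is unknown, so for RNA this is only a suspicion. If it holds, my R free will be slightly inflated, and I could waste days rebuilding sound nucleotides to recover the difference.

My next move would be two refinements from identical coordinates and test reflections, one as before and one with MAKE HYDROGEN NO. Both will keep automatic weighting, since fixing a small weight usually does worse for proteins. Both will have 40 reference-restrained cycles, then a separate 20 with jelly-body restraints at sigma 0.01 replacing the reference restraints. If the penalty carries over, the hydrogen-free version should finish a few tenths of a point lower. In that case I will leave hydrogens out, provided that the clashscore remains acceptable.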